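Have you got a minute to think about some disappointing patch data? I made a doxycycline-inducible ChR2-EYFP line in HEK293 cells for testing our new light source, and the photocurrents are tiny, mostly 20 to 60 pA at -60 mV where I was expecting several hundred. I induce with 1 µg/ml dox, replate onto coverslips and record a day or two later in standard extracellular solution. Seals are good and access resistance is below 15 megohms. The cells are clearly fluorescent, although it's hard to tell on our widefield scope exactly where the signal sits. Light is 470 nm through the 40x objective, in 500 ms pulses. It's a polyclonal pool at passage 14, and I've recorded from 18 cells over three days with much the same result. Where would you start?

I'd start with the light, since the source is untested and 18 similarly weak cells suggest a shared cause. Measure power under the objective and divide by the illuminated area. Around 5 to 10 mW/mm² should approach saturation.

Then run an intensity series on one cell, allowing 30 seconds of darkness between pulses. Square responses that keep growing mean too little light, so check alignment and filters. A sharp peak that sags and saturates while still tiny means too little functional channel. In that case, I'd check these in order:

- Retinal may be limiting, and EYFP glows regardless. HEK cells often manage without extra, but try 1 to 5 µM all-trans-retinal overnight in the dark.
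- Expression may be fading if dox is left out after replating. Plate first, then induce on the coverslips for 24 to 48 hours.
- The channel may be stuck inside. Confocal imaging with a membrane dye will show this, and lower dox or a construct with Kir2.1 trafficking signals can help.
- The pool may have drifted toward low expression. Thaw an earlier passage or sort the brighter cells.

Next session, compare coverslips with and without retinal, picking cells with dim light because EYFP excitation also desensitizes ChR2. If currents stay small, transiently transfect a proven ChR2(H134R) plasmid, which both checks the rig and gives you cells for testing the source.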